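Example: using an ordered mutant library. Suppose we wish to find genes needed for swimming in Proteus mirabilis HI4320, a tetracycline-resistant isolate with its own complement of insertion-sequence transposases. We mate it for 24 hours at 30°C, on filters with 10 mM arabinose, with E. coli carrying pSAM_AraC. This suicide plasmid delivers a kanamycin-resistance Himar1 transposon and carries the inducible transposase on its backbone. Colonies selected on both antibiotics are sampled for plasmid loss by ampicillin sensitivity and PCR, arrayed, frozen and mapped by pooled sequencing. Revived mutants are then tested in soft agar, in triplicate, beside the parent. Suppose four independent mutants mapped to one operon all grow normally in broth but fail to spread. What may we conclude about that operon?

I picture a recipient cell on the filter. The plasmid arrives, arabinose induces the transposase, and the transposon enters a TA site. Because the plasmid cannot replicate, the transposase gene is lost and the enzyme dilutes away. Could the cell's own transposases move the insertion during later growth or revival? They recognise their own element ends, and would need to act efficiently on the unrelated Himar1 ends to matter. That is very unlikely, so the insertions should stay where they were mapped.

I also wonder whether a cell could carry a second defect, from a retained plasmid or a spontaneous mutation. That might explain one mutant, but hardly four independent ones that converge on the same operon. After thawing, these cells grow normally in broth, so general sickness is a poor explanation for their staying put while the parent spreads.

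I would conclude that the operon is needed for normal swimming in soft agar under these conditions. Insertions can disrupt downstream expression, so I cannot yet name the responsible gene, and failure to spread could reflect flagellar assembly, rotation or chemotaxis. Nonpolar deletions with complementation would identify the gene, and microscopy would distinguish those defects.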